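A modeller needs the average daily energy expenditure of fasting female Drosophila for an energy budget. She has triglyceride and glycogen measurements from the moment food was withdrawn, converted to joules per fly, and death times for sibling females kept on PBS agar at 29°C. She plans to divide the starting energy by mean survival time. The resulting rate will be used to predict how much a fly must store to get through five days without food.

A fly starting with energy E₀ and spending it at average rate r retains E(T) = E₀ − rT at death. Hence r = [E₀ − E(T)]/T.

The proposed ratio is E₀/T = r + E(T)/T, which is correct only if nothing remains. Flies on PBS can die days before their stores would fail, so the ratio can inflate both expenditure and the predicted five-day requirement.

Obtain the inputs on the holidic diet's mineral base, where survival can extend to about ten days at the upper end. A litre contains 20 g agar, supplemented after autoclaving with 3 mL glacial acetic acid, 3 g KH₂PO₄, 1 g NaHCO₃, 250 mg CaCl₂·6H₂O, 250 mg MgSO₄, 25 mg FeSO₄·7H₂O, 25 mg ZnSO₄·7H₂O, 2.5 mg CuSO₄·5H₂O and 1 mg MnCl₂·4H₂O.

Assay both stores through at least day seven and near death. The five-day draw on them is then E₀ − E(5), with no extrapolation from early fasting.

The sparse evidence justifies no factor for correcting PBS times. Test the medium's effect in this strain against PBS agar, water agar and pH-matched mineral agar without acetic acid, which supplies about 10 kcal/L.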